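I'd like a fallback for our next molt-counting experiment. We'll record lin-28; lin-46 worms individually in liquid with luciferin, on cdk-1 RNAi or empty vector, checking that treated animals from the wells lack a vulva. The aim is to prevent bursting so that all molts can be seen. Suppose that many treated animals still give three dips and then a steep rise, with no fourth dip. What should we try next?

Weak knockdown is what most people would blame, but your check that the vulva is missing takes care of that.

Look instead at how the target was chosen: the injury was inferred from a signal, without being seen. When a signal survives removal of its supposed source, something else is probably producing it, and a stronger dose of the same remedy won't help. Your rise sits where a molt should be. By treating it as an accident that interrupts the count, you could overlook the very molt you're seeking and report a precocious exit after three.

I would try microscopy of the head next. In these doubles, a rise instead of a dip can signal that the pharyngeal cuticle has stayed attached, so it shouldn't be equated with bursting or sudden death. The reason for the brightening remains unknown. Stop after the event and collect rising and normal-trace animals from both treatments, noting each well. Don't substitute plate cultures, where the doubles look normal. By differential interference contrast, failed shedding should appear as old cuticle tethered through the mouth plug, with the pharynx partly torn out in severe cases. If you find it, report three completed molts and a fourth attempted, and state that the animals grew in liquid.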